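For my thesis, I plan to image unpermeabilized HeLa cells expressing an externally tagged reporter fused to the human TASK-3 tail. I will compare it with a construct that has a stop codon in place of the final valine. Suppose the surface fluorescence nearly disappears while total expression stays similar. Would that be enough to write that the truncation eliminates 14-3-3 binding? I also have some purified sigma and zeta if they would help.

The usual approach is to read lost surface staining as lost binding, but that gets this mutant wrong. Once phosphorylated, it binds most 14-3-3 isoforms at low micromolar concentrations, only severalfold to roughly twentyfold more weakly than the parent. It is also poorly phosphorylated, and the two defects probably combine to keep it inside the cell.

Buy labelled synthetic phosphopeptides of both tails and titrate them side by side by fluorescence polarization. Use 10 nM peptide and 1 nM to 100 µM 14-3-3, with unphosphorylated peptide as a control. Add a couple more isoforms to your zeta and sigma. Sigma really does lose measurable binding, so testing it alone would seem to confirm your sentence.

Measure phosphorylation separately by running parent, truncated and serine-to-alanine reporters from cells on one Phostag gel, with and without phosphatase. Expect much of the truncated reporter to be unphosphorylated.

In the thesis, describe the truncation as weakening binding and impairing phosphorylation, give the Kd for each isoform that binds, and use serine-to-alanine as your nonbinder.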